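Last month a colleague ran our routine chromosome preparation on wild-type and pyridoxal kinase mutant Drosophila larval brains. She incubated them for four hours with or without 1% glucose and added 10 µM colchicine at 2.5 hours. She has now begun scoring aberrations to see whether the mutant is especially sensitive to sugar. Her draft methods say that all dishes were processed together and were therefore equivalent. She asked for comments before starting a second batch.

**Review:** Processing the dishes together does not establish equivalent arrest. Mutant brains in 1% glucose typically retain spindles in about two fifths of their mitotic cells under this colchicine schedule, whereas the other three groups lose them. She should revise that sentence and reexamine her slides for anaphases.

For the second batch, all four groups should have 1.7 mM tyrosine (0.31 mg/mL) from the moment incubation begins. She should dissolve it in warm saline and add serum after cooling. Resistance should drop by about half, which she can verify by staining companion brains for tubulin and counting the share of mitotic cells with spindles. Pyridoxal phosphate would be a poor alternative, since it reduces chromosome breakage along with resistance.

She need not discard the first batch. The known gain from tyrosine is better spindle depolymerization, and counts made without it remain usable. Its apparent lack of effect on breakage is not firmly established, however, so the new batch should include one extra dish of glucose-treated mutants without tyrosine.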